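Withholding one nucleotide from a transcription reaction is meant to reveal where RNA synthesis starts: the polymerase stalls at a known place, so length gives the origin. But the stall can leak, letting RNA from a later start grow to the length expected from an earlier one.

Drug formulators meet similar trouble when identifying amorphous material by one Raman band. An unfamiliar crystal form can share that position and be scored as noncrystalline. In each case, different things yield the same value, and only another property separates them.

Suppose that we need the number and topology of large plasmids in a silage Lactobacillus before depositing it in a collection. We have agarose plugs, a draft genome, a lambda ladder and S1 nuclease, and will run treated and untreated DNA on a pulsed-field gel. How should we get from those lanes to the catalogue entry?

Migration distance, like RNA length or Raman shift, is a single value. A circle held in the untreated well can, once opened by S1, arrive where a linear plasmid already runs, much as the overextended RNA joins its neighbour. Matching bands therefore establish only a minimum count. Nor do they prove linearity, because some circles enter the gel unopened.

1. Examine contigs that join neither the chromosome nor a known plasmid, especially those with replication genes.
2. Make a unique probe for each replicon, and exclude cross-hybridization.
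3. Blot both lanes, including the wells. Signal that shifts from well to band with S1 indicates a retained circle.
4. Cut each plasmid at a single site far from any putative ends. Record one full-length product as circular and two shorter products as linear.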